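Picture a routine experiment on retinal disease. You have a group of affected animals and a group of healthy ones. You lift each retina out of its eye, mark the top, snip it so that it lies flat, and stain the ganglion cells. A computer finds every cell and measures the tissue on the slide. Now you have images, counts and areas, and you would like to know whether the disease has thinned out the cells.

A quick division of count by area could tell you that a damaged retina is healthy. Ganglion cells are several times sparser at the edge, and the edge is what dissection removes, possibly more so in disease.

Call the true mean density D. Lose an area fraction f with density d, and you observe (D − f × d)/(1 − f). By that arithmetic, losing an eighth of the retina at a third of the mean density raises density by about a tenth. Meanwhile, your total count drops. Better counting cannot fix either error.

So compare the same territory in every animal. Align the mounts on the optic disc, with superior up and at one scale. Close the relief cuts digitally by sorting thin rings of pixels by angle, dropping the cut gaps and centering each ring as a row, with its cells attached. Keep only positions present in every retina, and calculate each animal's density there.

That answer leaves out the periphery. We also have little evidence on how large the bias typically is, so put your whole-mount figures beside it and see.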